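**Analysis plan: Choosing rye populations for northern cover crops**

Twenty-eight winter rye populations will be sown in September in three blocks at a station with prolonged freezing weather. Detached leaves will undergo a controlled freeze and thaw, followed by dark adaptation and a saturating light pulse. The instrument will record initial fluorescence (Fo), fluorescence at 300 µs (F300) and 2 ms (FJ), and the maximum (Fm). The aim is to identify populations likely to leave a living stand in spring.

**Eligible samples.** The primary analysis will use about ten undamaged leaves per population, gathered in late winter after weeks of frost and before growth restarts. Earlier collections will be excluded, because readings taken soon after hardening tend to track survival weakly.

**Variables.** We will compute φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Populations will be ranked, highest first, on these outcomes:

- TRo/CS = φPo × Fo
- ETo/CS = TRo/CS × (1 − VJ)
- RC/CSo = TRo/CS × VJ/Mo
- RC/CSm = RC/CSo × Fm/Fo

**Acceptance rule.** Within each date, population means for every outcome must correlate negatively with dissipation, Fo − TRo/CS. Otherwise, we will suspect inadequate acclimation and collect later. Accepted runs lacking positive correlations with (Mo/VJ)(1 − VJ) will be retained but flagged for possible field injury.

**Validation.** These rules were developed retrospectively for wheat and triticale and may not hold in rye. We will therefore compare the ranking with whole-plant regrowth after freezing before recommending any population.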